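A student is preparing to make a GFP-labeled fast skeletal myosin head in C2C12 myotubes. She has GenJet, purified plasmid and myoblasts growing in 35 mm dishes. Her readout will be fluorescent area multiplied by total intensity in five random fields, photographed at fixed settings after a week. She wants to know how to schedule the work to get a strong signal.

Her signal arises when cells take up DNA and then fuse into protein-producing myotubes. Losing either event loses most of the signal.

Uptake must come first, because mature myotubes transfect poorly. It must also preserve fusion. The manufacturer's suspension route fails this requirement, possibly because detachment and concentrated polymer stress the cells. It follows that she should transfect myoblasts where they are growing, and because fusion needs contact, they should be about 95% confluent.

Next, complexes should form while concentrated, yet the cells must stay covered. This suggests two portions of serum-free DMEM, each 200 µL. One holds 2 µg DNA and 8 µL GenJet for 15 minutes at room temperature. The other replaces the dish's medium just before the complexes are dripped in. Exposure lasts 20 minutes at 37°C, after which she adds 2 mL growth medium.

Finally, the crowded cells are ready to differentiate that day. After 3.5 hours, she rinses and starts daily feeds of low-serum differentiation medium. That interval is workable but cannot be derived, so she could test others in parallel dishes.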